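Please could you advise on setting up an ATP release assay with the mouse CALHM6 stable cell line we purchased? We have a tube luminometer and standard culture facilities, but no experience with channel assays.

Let ATP accumulate during stimulation. Brief calcium removal works for CALHM1 but not CALHM6, which probably stays intracellular until recruited. Check your host line first: these conditions suit macrophages, and HEK293 or CHO cells may not respond.

1. Seed your line and parental cells (ideally also knockouts, for macrophages) at about 150,000 per well in 48-well plates overnight, in triplicate.
2. Exchange into 250 µl of normal calcium-containing medium and rest for 30 minutes. Pipette gently, since shear releases ATP.
3. Add 1 mM ARL 67156 to slow ATP breakdown, alone or with 50 µg/ml poly(I:C) and 100 ng/ml LPS.
4. Sample after three hours at 37 °C without changing medium, then spin briefly.
5. Mix 50 µl with magnesium-containing luciferase reagent and read each tube after a fixed delay, against medium-matched standards (1 to 1,000 nM).

If possible, include CALHM1-transfected cells in divalent-free buffer with 2 mM EGTA for 15 minutes as a positive control. Check LDH to exclude lysis. If the lines behave alike, confirm surface expression, then consider patch clamping with a collaborator.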